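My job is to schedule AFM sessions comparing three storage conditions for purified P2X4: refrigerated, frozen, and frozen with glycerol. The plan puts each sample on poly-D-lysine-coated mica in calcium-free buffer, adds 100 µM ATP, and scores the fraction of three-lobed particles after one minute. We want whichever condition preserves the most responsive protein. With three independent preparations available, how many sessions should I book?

Before counting sessions, I notice that my score requires the protein to change shape while glued to a support. An adhesive strong enough to give crisp pictures may also resist that change, or keep the trigger from reaching its site. Healthy and damaged molecules would then look alike, however often I repeated the assay.

Here the adhesive is polylysine, on which P2X4 shows no clear response at this dose. It takes around 1 mM and several minutes at least, probably because subunits are held or ATP is soaked up. All three conditions would score near the floor, and I might throw out good stocks.

So I'll use weak adsorption, which allows a response in seconds. Each uncoated disc gets 30 minutes under 1 M KCl in 10 mM Tris-HCl, pH 8.0, a rinse, and 30 minutes with protein. I'll book three sessions, one per preparation, with all three conditions in each. I'll photolyse 200 µM caged ATP during scanning, and leave analysis time for following the moving particles, scoring them individually, and averaging about ten at each matched time.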